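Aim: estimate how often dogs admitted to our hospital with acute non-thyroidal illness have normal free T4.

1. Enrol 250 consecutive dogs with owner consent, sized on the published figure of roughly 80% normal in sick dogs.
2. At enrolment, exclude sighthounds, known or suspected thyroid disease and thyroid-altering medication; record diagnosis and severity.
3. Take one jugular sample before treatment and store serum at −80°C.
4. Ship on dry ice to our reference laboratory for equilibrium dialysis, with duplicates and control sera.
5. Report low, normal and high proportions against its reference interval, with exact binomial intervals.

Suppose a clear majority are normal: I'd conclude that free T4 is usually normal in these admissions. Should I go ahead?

With 250 dogs and about 80% normal, the 95% interval would extend roughly five percentage points either way. The published figure may not suit this hospital, particularly if its patients are sicker, but even at 65% the margin is only about six points. A clear majority would remain distinguishable from half, and the assumed figure affects only the sample size.

Illness can alter binding proteins and introduce inhibitors of T4 binding. Because only roughly 0.1% of T4 is free, such changes can mislead analogue immunoassays. Equilibrium dialysis separates the free hormone physically, while the roughly thousandfold larger bound pool replenishes what crosses the membrane, so depletion is unlikely. Fatty acids released during warm storage could displace T4 and raise the result, but storage at −80°C and shipping on dry ice largely halt that process. Sampling before treatment also avoids interference from heparin or other drugs given in hospital.

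Timing could matter because canine T4 has a half-life of roughly half a day, so concentrations may fall further during the stay. That would undermine a claim about the whole illness, but this question concerns admission. Likewise, severely ill dogs may often have low values even when most admissions are normal. Consecutive enrolment captures the actual case mix, and recorded severity makes it interpretable. Excluding sighthounds and medicated dogs removes predictable sources of low values, while undetected hypothyroidism should be too rare to shift the estimate much.

Go ahead as planned. If a clear majority are normal, I am confident there is little risk in concluding that free T4 by dialysis is usually normal at admission among eligible dogs at this hospital.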